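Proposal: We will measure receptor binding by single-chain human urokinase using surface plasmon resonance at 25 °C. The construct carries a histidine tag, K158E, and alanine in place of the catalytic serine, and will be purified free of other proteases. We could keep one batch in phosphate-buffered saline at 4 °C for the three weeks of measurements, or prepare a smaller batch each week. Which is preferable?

Review: Holding a protease precursor in solution for weeks made me pause, since proteins left in the company of a working enzyme tend to end up in pieces. That is probably why scraping intestinal lining, which exposes cell contents to digestive enzymes, can ruin a protein blot. Ordinary K158E is vulnerable too: despite resisting plasmin, it can be cleaved after residue 158 in the refrigerator, apparently by urokinase itself.

That route, however, requires urokinase capable of catalysis. Yours lacks the serine that attacks the peptide bond, so even a two-chain molecule could not cut its neighbours, and your preparation supplies no other protease. An inhibitor would have nothing to inhibit, while weekly purification would add labour and batch variation. Make the single batch and refrigerate it in plain buffer as proposed.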